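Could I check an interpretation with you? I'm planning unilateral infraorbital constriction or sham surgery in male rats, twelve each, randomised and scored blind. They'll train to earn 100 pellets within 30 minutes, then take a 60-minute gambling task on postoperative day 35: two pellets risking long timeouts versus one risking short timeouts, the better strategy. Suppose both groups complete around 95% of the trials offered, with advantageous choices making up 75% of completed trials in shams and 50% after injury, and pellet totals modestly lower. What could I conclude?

The 95% completion in both groups is what I'd look at first. A painful face could make a rat slower or less keen to eat, and that could pass for poor performance. For that to explain your result, though, the injured rats would have to be disengaging, and they are finishing trials as reliably as the shams. Your measure is also a share of completed trials, so simply working more slowly wouldn't take it from 75% to 50%. The modestly lower pellet total is what more long timeouts would produce anyway.

So I'd read this as a real change in choice. Provided the difference holds with the rat as the unit of analysis, you could conclude that infraorbital constriction impairs advantageous decision-making in male rats five weeks after surgery. With two options, 50% is chance, so I'd describe the injured group as failing to develop the shams' preference for the better strategy. Plotting each rat's choices in ten-minute blocks will show whether they stay indifferent or split into good and poor choosers.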